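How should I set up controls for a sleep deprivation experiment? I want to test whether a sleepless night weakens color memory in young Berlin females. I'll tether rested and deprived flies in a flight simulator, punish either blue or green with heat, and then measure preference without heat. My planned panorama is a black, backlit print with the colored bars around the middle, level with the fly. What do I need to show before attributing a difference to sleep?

Most people would first check that both groups tell the patterns apart and avoid the heat. Keep those controls, but your design could pass both and still be unable to answer the question. On black, color bars at eye level give roughly zero memory. Flies with low bars escape the heat during training and then show no learned preference, while spontaneous discrimination gives no obvious sign of trouble. If your rested flies score zero, sleep loss has nothing to reduce, and you could wrongly call it harmless.

Height acts in some measure through where the bars fall on the eye. My own hunch is that certain eye regions get more of the fly's attention during learning. Here is what I would do.

1. Reprint the bars 40° wide and 20° high, centered 20° above eye level, which is approximately where color memory peaks. That point is 0.36 times the drum's radius above the eye.
2. Set every head to 0° using an eyepiece with a scale, with the clamp positioned as it will be in the simulator. A 20° upward tilt impairs memory even with good bars, so a mounting difference between groups could masquerade as a sleep effect. Mount them blind to treatment.
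3. Check the height in rested flies from your stock, as the recommended angle comes from young females of a single wild-type strain. Interleave identical bars at 0° and +20°, and compare (safe time − punished time)/total time with the heat off.
4. Should neither give memory, work from −20° to +30° in 10° steps, with different flies for every step.
5. Confirm your choice in another batch of rested flies.
6. Run rested and deprived flies in mixed order at matched times of day, balancing which color is punished. Report training avoidance and memory separately.

So reprint the panorama now, and start depriving flies once the rested ones remember reliably at your confirmed height.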